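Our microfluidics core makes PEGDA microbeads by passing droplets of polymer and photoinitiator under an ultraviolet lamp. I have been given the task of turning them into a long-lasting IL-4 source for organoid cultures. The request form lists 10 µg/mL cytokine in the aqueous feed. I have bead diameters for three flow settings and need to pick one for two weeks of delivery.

Each droplet is a tiny radical cure, so cytokine this dilute could be almost entirely lost at any diameter. I will take IL-4 out of the feed and include 5% potassium 3-sulfopropyl acrylate, so that the finished beads retain it by charge. Once thoroughly washed, sterilised and rinsed, they can absorb IL-4 from five bead volumes at 2 µg/mL over 24 hours at 37 °C. Beads empty faster than bulk gels, and their duration is untested, so I will measure uptake, release and activity at each size before choosing.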